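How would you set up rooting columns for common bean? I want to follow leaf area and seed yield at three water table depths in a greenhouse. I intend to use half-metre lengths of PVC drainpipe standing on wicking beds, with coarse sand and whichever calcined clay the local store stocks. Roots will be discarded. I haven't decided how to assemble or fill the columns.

Best answer: Be careful about simplifying the build just because the roots are going in the bin. A part that seems to exist only for easy handling also changes an organism's surroundings, so leaving it out can change growth. Likewise, products sold under one name needn't suit a plant equally.

The handling aid here is the plastic sleeve used to slide roots out. Without it, soybean in similar columns is stunted and roots shallowly, and no one knows why. Beans may or may not respond that way. If they do, even your wettest treatment will understate yield, and you could blame water supply for damage done by the setup.

I would line every column with polyethylene tubing, open at the base so that the filling meets the wicking bed. Start with 60% sand and 40% clay by volume, tapped down. Raise a pilot batch all the way to mature seed in that particular clay, since some wick nicely yet cause dead leaf spots and early death. Include several unlined pipes and compare shoot mass and rooting depth, which should show whether beans mind bare PVC. Unless they clearly don't, keep the sleeves.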